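Measuring how efficiently frog larvae turn yolk into tissue requires animals that eat nothing. Yet larvae kept unfed in apparently clean water can fill their guts, possibly with microbes or debris, which may inflate the estimate. Withholding something doesn't establish its absence when the surroundings can provide it.

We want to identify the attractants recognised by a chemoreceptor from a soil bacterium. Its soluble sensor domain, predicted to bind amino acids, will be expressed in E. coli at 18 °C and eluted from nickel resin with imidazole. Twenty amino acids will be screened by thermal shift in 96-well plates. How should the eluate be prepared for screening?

The reference sample is defined only by what we leave out. If its earlier surroundings provided that input, it is already partly treated, and a deliberate addition will seem to do little.

The domain is our unfed larva, and the host cytoplasm is its water. Here the error would run downward, making a real attractant look inert. We also can't look inside as we would a gut, so we must try emptying the site.

The solute binding proteins of transporters can give no shift with millimolar amounts of their true ligand, yet shift by about 10 °C after exhaustive dialysis. Retained host ligand is the probable reason. For a chemoreceptor this is a suspicion, which the following steps test.

1. Reserve some eluate and desalt it once.
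2. Dialyse the rest against four successive changes of buffer, stirring strongly, even though equilibrium theory says excess ligand should suffice.
3. Screen both portions at 20–40 µM against the same panel at 1–2 mM. If carryover matters, the dialysed portion should melt lower alone and shift further with ligand.
4. If both stay flat, unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter, confirm a cooperative melt and repeat that panel.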